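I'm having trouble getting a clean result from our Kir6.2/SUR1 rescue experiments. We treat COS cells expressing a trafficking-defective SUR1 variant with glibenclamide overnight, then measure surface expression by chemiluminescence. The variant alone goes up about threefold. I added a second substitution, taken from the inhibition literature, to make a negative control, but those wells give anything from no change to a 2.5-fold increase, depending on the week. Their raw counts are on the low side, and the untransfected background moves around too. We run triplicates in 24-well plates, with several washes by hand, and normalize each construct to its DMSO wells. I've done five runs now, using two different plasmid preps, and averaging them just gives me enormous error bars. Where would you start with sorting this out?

I'd start with the raw counts, because your double mutant is probably so close to background that dividing by its DMSO wells produces an unstable ratio. If DMSO reads 120 and drug 150, a background of 100 gives 2.5-fold rescue, while a background of 60 gives 1.5-fold. Plot all five runs with their own blanks and plasmid prep marked. If the big responses coincide with DMSO wells barely above background, you have your likely explanation.

I'd then work through these in order:

1. Stabilize the measurement. Use four to six wells per condition, including untransfected wells on every plate, and split one transfection between DMSO and drug. Coat with polylysine, wash gently, check for cell loss and read at a fixed time after adding substrate. Report the background-subtracted difference between drug and DMSO as a percentage of wild type on that plate.

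2. Check whether the second substitution damages folding or expression. Blot for core and mature SUR1, and test that substitution alone in otherwise wild-type SUR1 with Kir6.2. If it reaches the surface poorly, it is an unsuitable control, since a flat response could just mean an unrescuable protein.

3. Consider residual binding. A substitution that weakens acute inhibition may still permit rescue by micromolar glibenclamide overnight. Compare both constructs from about 10 nM to 10 µM, looking for a rightward shift. If yours is S1238Y (S1237Y in some numbering), it disrupts tolbutamide action more completely, so try about 300 µM tolbutamide, or add Y230A and recheck expression.

4. If the results track with plasmid prep, sequence both whole plasmids and make a fresh prep.

For the next run, I'd include wild type, each single mutant and the double, with and without drug, and save parallel wells for the blot. If the double mutant remains too dim, use mature SUR1 on blots or surface biotinylation as your readout. Your threefold rescue of the original variant suggests the assay itself works.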